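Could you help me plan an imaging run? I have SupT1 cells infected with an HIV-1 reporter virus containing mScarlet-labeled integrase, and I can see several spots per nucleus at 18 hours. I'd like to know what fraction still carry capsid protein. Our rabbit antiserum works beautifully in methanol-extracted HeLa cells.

Reusing your HeLa protocol would undercount positives, because CPSF6 masks nuclear capsids. Methanol or PF74 alone overcomes this in HeLa, but SupT1 and primary CD4+ T cells require both. Validate every cell type separately, even macrophages.

At 16 hours, add 15 µM PF74 for two hours. Fix with formaldehyde, apply ice-cold methanol for 10 minutes, then stain. Shorten the pulse as far as staining allows, and check nuclear spot numbers against DMSO, since spot loss is disputed. PF74 can open capsids, uncover DNA and dislodge complexes from speckles, so study those properties in untreated cells.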